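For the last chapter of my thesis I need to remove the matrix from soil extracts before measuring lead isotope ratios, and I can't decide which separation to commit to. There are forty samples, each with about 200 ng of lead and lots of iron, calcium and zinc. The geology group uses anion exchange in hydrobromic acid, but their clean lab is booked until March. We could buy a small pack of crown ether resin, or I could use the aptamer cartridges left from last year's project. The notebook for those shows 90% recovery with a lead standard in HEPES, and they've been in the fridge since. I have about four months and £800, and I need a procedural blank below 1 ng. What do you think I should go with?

I'd buy the crown ether resin (Sr or Pb resin). It is well established for lead isotopes and rejects iron, calcium and zinc well. The aptamer result only shows recovery from clean buffer. In dilute HEPES, DNA tends to hold divalent metals whatever its sequence, so that 90% doesn't show that the cartridges would reject your zinc or calcium. At neutral pH your iron would also precipitate and carry lead with it. Validating those cartridges against competing metals and control DNA could take your whole four months.

Get a quote for loose Sr resin, and budget for high-purity acids. Use about 0.1 to 0.2 mL per sample, fresh each time, and preclean it with 6 M HCl and water. As a starting method, condition and load in 2 M HCl, wash with about 2 mL of the same, and elute lead with 2 to 3 mL of 6 M HCl. Check those volumes with an elution profile. Dry down with a little nitric acid to destroy resin organics.

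Your main risk is the blank, so work in a filtered laminar flow hood with acid-cleaned PFA. Spend the first fortnight on three full procedural blanks and a reference soil, then include both in every batch and measure against NIST SRM 981. If matrix remains, do a second pass.

If you can't get below 1 ng, test the acids first, then ask for a few days in another clean lab. The hydrobromic acid method is a good fallback if March leaves you time to write, so book a slot now.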